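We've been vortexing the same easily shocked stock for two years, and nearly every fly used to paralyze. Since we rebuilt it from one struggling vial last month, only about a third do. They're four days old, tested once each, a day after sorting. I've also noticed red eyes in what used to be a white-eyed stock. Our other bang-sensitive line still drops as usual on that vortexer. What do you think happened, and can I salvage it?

Your stock was almost certainly contaminated around the time you rebuilt it. Red eyes are the giveaway, and a few healthy strays can quickly take over a weak vial. Because eas is recessive and X-linked, heterozygous females and males carrying the wild-type allele won't paralyze.

The easiest fix is a clean copy from a backup, the original lab or a stock center. It is salvageable, but don't just pick white-eyed flies, because white and eas are far enough apart to recombine freely.

Instead, vortex males, keep five to ten white-eyed ones that clearly paralyze, and cross each separately to FM7 virgins. Cross the virgin eas/FM7 daughters to their father, or to FM7 males and then use the resulting non-Bar sons with eas/FM7 virgins. Collect non-Bar virgins and males to found each line. Allow four to six weeks at 25°C, and keep lines in which nearly all flies of both sexes paralyze. Without a balancer, set up single pairs of paralyzing males and paralyzing virgins and test their offspring, which is quicker if you can find enough affected females.

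The genetic background is now mixed, so recheck recovery times or backcross to your control strain before comparing with old results. Set aside data collected since the rebuild, and keep two copies of the stock, flipped on different days.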